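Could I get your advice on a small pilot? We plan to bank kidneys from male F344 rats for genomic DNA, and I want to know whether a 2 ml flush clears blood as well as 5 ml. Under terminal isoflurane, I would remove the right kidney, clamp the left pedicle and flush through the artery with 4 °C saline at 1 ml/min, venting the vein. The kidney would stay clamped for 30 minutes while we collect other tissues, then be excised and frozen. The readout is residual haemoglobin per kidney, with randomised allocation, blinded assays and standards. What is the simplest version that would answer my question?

The comparison depends on the haemoglobin at freezing reflecting what the flush left behind, so I would first ask whether blood could return during those 30 minutes. If the rat still has a circulation, small capsular and ureteric vessels might bypass the clamp. Their supply is slight in a normal rat, however, and the main artery is closed. On the left, the adrenal and testicular veins join the renal vein, but an open vent gives their blood an easier exit than back through the kidney. Substantial refilling is unlikely, and any trickle would also occur in the organs you bank.

The wait also lets the kidney rewarm without oxygen. That would matter for RNA or metabolites, but genomic DNA tolerates half an hour well, and haemoglobin will not disappear in that time. Cold saline could constrict vessels and leave pockets of red cells, but both groups get the same temperature and flow, and whether extra volume clears those pockets is part of your question. Five millilitres may also swell the tissue more, which would distort a result expressed per gram. Measuring per kidney avoids that.

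Finally, 2 ml is already many times the blood volume of a rat kidney, so both groups may give low readings. That would be a useful answer, since your standards will show whether what remains is small enough to ignore. The right kidney, which you remove anyway, provides an unflushed reference without additional animals.

I would run it as you describe, with two groups of about six rats, one receiving 2 ml and the other 5 ml. Homogenise each kidney whole, and decide beforehand how much extra residual blood you would accept, perhaps five percent of the unflushed value. Adopt 2 ml if the confidence interval for the difference stays below that margin. Six per group should resolve a large difference, though probably not a subtle one, and I am fairly confident this design will serve your purpose.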